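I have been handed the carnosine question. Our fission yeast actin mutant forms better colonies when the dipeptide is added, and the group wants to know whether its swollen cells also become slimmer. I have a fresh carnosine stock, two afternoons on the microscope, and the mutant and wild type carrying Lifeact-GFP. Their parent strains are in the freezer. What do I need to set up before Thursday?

Ordinarily I would image the green cells with and without carnosine, but Lifeact can itself partly correct shape, leaving little to rescue. Evidence for this is thin, so I will check. I will thaw the parents and measure calcofluor-stained septum width in both genotypes, with and without reporter and carnosine. If Lifeact shifts the baseline or response, I will trust untagged cells. I will also delete a carnosine-degrading enzyme, if I can identify one, keeping untreated double mutants as controls. That could expose an effect, and stronger rescue would favour intact carnosine over nutrition.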